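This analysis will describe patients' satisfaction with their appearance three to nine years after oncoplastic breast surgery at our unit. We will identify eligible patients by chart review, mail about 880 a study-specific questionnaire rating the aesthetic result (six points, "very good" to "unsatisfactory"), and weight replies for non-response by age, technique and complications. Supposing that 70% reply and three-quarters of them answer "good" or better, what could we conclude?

Your figures would give about 616 replies, with 462 rating the result "good" or better. One concern is whether a study-specific questionnaire captures what patients think of their appearance. To overturn the finding, many dissatisfied women would have to choose "good", which is unlikely with such a direct question and plainly labelled answers. Courtesy towards the unit may lift some borderline ratings, but their own judgement is exactly what you want to describe. The lack of validation matters more for comparisons with BREAST-Q scores or claims about function.

Non-responders could also be less satisfied in ways your weighting misses. If only 60% of those 264 women would have answered favourably, the overall figure would still be about 70%. Even if none would, it would be about 52%, so the majority finding holds.

You could conclude that most of your surveyed patients, about three-quarters, rate their aesthetic result as good or better three to nine years after surgery. Report the weighted estimate, with a 95% interval of roughly 71 to 79% if weighting changes little, alongside the question wording and all six response categories. This describes satisfaction at your unit, without establishing superiority over other operations.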